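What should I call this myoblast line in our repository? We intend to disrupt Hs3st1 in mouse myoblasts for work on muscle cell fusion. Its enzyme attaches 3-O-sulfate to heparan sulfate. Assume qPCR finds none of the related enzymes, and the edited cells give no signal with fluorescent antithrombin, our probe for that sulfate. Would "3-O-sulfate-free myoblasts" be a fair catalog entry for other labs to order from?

List them as "Hs3st1 knockout, antithrombin staining lost." Human HCT-116 knockouts pass both your checks while keeping most of their 3-O-sulfated heparan sulfate as measured by mass spectrometry. That may not carry over to myoblasts, but if it does, your label would send people a false negative control. To say more, run liquid chromatography-tandem mass spectrometry on heparinase-digested heparan sulfate from parental cells, edited cells and medium alone, with carbon-13-labeled standards covering several 3-O-sulfated structures. Once the blank is clean and recovery is good, add the depleted structures to the entry by name.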